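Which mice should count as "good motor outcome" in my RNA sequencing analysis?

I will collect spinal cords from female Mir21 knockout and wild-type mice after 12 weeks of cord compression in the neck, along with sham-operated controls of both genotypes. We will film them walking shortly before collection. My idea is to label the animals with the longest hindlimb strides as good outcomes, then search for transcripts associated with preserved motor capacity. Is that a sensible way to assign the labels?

Your labels could come out backwards. In this model, female knockouts stride shorter than wild types, yet swim faster and last longer on a rotating rod. Protecting themselves from pain is only a suspected reason.

Before collecting tissue, film every mouse, shams included, swimming at 25–30°C, and calculate speed from continuous swims without wall contact. Count paw withdrawals to a 0.4 g von Frey filament to measure sensitivity. Compare strides at matched walking speed, using shams to reveal baseline differences. Where walking and swimming disagree, build and report a separate transcript list for each.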